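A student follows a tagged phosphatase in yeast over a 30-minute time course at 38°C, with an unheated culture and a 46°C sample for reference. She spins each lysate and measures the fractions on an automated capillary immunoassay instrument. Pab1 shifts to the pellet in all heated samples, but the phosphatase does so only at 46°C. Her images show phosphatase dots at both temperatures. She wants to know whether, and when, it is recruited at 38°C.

Each pellet signal arises from protein that assembled in the cell and then stayed assembled through breakage, dilution and spinning.

**Question 1. Does her flat time course exclude recruitment, given that Pab1 pelleted?**

It does not. Assemblies made under mild heat can lose components that severe-heat granules retain, and no detector can restore them. Pab1 reports only its own retention.

**Question 2. How should she change the sampling?**

She should split each sample at collection, including the unheated one. One portion stays native. The other is crosslinked before lysis with 1% formaldehyde for 1 hour on ice, quenched with 0.1 M glycine and washed. She then fractionates both and reverses crosslinks at 95°C for 20 minutes in sample buffer.

**Question 3. What would support recruitment at a given time?**

The fixed pellet-to-supernatant ratio should exceed that of fixed unheated cells, with dots visible and Pyk1 still soluble. A flat native ratio would then suggest a labile association. The approach has little validation, so she should check that enrichment tracks her dot counts.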